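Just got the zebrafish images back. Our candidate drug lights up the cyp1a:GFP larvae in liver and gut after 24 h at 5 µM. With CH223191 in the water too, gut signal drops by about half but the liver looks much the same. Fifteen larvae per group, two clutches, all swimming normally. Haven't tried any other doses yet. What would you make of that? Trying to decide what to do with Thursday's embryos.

Your drug probably activates AHR, with incomplete blockade in the liver. Liver GFP may be saturated, and CH223191 inhibits some ligands poorly. The drug could also inhibit Cyp1a, letting endogenous agonists accumulate.

I'd use Thursday's embryos for a dose response:

1. Try 0.05, 0.15, 0.5, 1.5 and 5 µM, with and without your current CH223191 concentration, added two hours earlier. Keep age, duration and group size unchanged.
2. Include matched DMSO, antagonist alone, and 1 µM beta-naphthoflavone with and without antagonist.
3. Treat some nontransgenic siblings, since fluorescent drug or metabolites can collect in liver and gut.
4. Check existing images for saturated liver pixels, then fix your camera exposure below saturation.

Liver blockade at lower doses would support incomplete antagonism. If the signal persists, test ahr2 mutants or crispants next.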